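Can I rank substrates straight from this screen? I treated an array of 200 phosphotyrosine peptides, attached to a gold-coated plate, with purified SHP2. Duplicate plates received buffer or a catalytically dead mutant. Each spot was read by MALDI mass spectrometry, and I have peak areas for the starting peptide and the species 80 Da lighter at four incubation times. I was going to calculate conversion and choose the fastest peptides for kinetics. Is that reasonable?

Yes, go ahead. Array screens need extra care when activity is inferred from fading antibody staining, because enzyme that stays on a spot can block the antibody while the phosphate remains attached. That readout calls for probing for retained protein and stripping the surface before staining.

Your mass spectrometer detects the product itself. The peak 80 Da lighter is the dephosphorylated peptide, and a protein merely sitting on the spot cannot create it. You therefore have no need for masking controls.

For each spot, calculate conversion as product area / (product area + starting peptide area), and compare it with the background on your buffer and mutant plates. The two forms can ionize differently, so calibrate with known mixtures if you need absolute fractions. Rank the peptides using the early time points, before the best ones run to completion.

Then measure initial rates for soluble versions of the leaders, at concentrations spanning KM, and fit v = kcat[E][S]/(KM + [S]). Compare kcat/KM with values for related phosphatases, since your ranking covers only the peptides you offered.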